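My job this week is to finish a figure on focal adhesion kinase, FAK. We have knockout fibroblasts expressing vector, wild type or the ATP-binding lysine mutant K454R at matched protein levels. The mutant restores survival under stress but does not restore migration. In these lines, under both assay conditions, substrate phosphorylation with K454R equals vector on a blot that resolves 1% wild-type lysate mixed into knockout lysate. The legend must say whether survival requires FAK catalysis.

A hasty legend could wrongly dismiss this rescue as leakage, simply because a lysine mutant restored one phenotype and missed another. I know that pattern from LKB1 K78I. Its roughly 10% residual activity can restore transcription and anti-PD-1 response without restraining tumor growth, so independence has to be tested with inactive D194A, whose expression profile resembles the knockout.

That explanation requires an enzyme that still works. Our mutant gives background phosphorylation in these very cells, on an assay that can see a hundredth of the normal signal. It already qualifies as the inactive control, and I have no reason to build another.

I will therefore score survival and migration separately as (K454R − vector)/(wild type − vector) and plot each with its replicate uncertainty. The legend will say that rescue by inactive FAK supports kinase-independent survival, and it will point to the activity blot. I will describe migration as not rescued, since attributing that failure to catalysis takes the usual checks of localization and partner binding.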